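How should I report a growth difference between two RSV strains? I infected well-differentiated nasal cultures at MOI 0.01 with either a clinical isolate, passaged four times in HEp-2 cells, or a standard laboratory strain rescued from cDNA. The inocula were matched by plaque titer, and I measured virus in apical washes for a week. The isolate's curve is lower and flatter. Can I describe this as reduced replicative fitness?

Your stocks have different passage histories. The isolate may carry more defective interfering particles, which plaque assays overlook and which can suppress growth even at 0.01.

Before claiming reduced fitness, rerun both at 0.001, 0.01 and 0.1 in one batch, with at least three inserts per condition. Make 0.001, where initial coinfection is rarest, your primary comparison. A gap at every dose before the plateau supports your claim. One appearing only at higher doses probably comes from the stock. Evidence for 0.001 is limited, so confirm with an independent preparation.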